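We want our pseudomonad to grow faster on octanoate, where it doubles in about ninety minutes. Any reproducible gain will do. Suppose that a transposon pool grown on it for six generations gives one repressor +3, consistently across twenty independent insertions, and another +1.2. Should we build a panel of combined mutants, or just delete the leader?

**Best answer:** A stray mutation elsewhere is the usual fear, but it wouldn't follow twenty independent insertions.

Choosing a winner by relative abundance can mislead when the rest of the pool cannot grow. A feeble mutant then earns a huge score, and its deletion may need a second repressor removed before it grows usefully, probably because part of the pathway stays off.

That requires a stalled background, and yours doubles every ninety minutes. The pathway already works from end to end, and your leader is outgrowing cells that are themselves growing well.

So just delete the leader. Make one in-frame deletion, and compare its lag, rate and final density with the parent's in replicated octanoate cultures, as you would for any hit. Your goal needs no panel of doubles.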